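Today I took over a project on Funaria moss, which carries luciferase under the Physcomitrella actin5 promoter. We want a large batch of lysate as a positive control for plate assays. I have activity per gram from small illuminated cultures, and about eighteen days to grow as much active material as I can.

Most people would add 1% sugar and take the spreading caulonema as success. In illuminated actin5 Physcomitrella, however, glucose or sucrose can cost most of the product within three weeks, and glucose adds no compensating biomass. Auxin induces caulonema too, yet raises production.

I cannot assume Funaria responds identically, so I will start sugar-free and compare triplicates with and without 10 µM 1-naphthaleneacetic acid. I will rank them by activity per gram times harvested weight. Any sugar flasks must run beside those controls for all eighteen days, since early readings can hide the loss.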